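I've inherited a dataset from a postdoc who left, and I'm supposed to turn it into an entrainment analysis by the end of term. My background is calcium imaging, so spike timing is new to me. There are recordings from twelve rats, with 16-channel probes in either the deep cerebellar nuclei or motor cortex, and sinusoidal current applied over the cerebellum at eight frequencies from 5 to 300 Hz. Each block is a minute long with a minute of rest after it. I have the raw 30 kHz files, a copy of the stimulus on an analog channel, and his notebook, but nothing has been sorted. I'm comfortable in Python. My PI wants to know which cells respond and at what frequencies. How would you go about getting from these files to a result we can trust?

I'd sort the spikes, assign each a stimulus phase, and test each unit against shuffled spike trains. Take one rat all the way through first. Your main hazard is stimulus artifact, which can both fake and hide locking.

- Start with a spreadsheet of rat, region, probe map, current and block order from the notebook, and verify block times against the analog channel. Look for amplifier clipping in the raw traces and exclude those blocks.
- Remove the artifact by fitting and subtracting the stimulus sine and its harmonics on each channel in short windows. Then filter at 300 to 6000 Hz and subtract the median across channels. Inspect the 300 Hz blocks especially, as filtering alone won't clean them.
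- Sort each whole session in SpikeInterface, using MountainSort5 or Kilosort, and curate in Phy. Keep units with stable amplitudes and under about 1% of intervals below 1.5 ms.
- Get phase from the Hilbert transform of the recorded stimulus. For each unit and frequency, plot a phase histogram and calculate pairwise phase consistency, which, unlike the phase locking value, isn't biased by spike count. Flag blocks with fewer than about 100 spikes.
- Calculate it on doubled phases too. Cells downstream of the folded cerebellar cortex can fire at two opposite phases, probably because differently oriented Purkinje cells are excited on opposite half-cycles. Those peaks cancel in the ordinary score, and doubling aligns them. Your histograms will show how common this is in your regions.
- Test the larger of the two scores against several thousand interspike interval shuffles scored the same way, controlling the false discovery rate at 5%. Report firing rate changes from the preceding rest separately, since cells can respond without locking.
- Run the same test on rest periods with an imaginary continuing sine, where almost nothing should pass. Check that spike shapes stay constant across phase, and add known spikes to the raw data to confirm that you recover them equally at all phases. Losing spikes at both current extremes can fake two peaks.

Give your PI a heatmap of units by frequency, plus tuning curves for both scores and the fraction entrained in each region, using a mixed model with units nested within rats. Allow about half your time for cleaning and sorting. If sorting is poor, multiunit activity can still answer the frequency question, though not which cells respond.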